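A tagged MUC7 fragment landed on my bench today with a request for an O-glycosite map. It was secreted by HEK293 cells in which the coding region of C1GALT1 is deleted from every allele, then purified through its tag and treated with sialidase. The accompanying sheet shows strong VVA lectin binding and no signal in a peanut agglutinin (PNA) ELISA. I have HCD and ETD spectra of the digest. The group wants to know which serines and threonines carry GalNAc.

A rushed map would put GalNAc on the wrong residues, because HCD readily strips the sugar and this fragment has many neighboring candidate sites. I will take positions from ETD.

Do I need more than Tn in the search? I would if these were COSMC knockouts. Those lack only the chaperone and keep the synthase gene, so minor core 1 can turn up in spectra even with a blank PNA ELISA. Labs disagree on seeing it, and anyone using such cells should check by including Hex1HexNAc1. Here, however, C1GALT1 itself is completely deleted. There is no synthase left to fold, so that concern does not apply.

The ordinary search is right. I will set HexNAc (+203.0794 Da) as variable on serine and threonine, with a limit high enough to fill each peptide's sites. The sample was desialylated, so I can leave out sialyl-Tn. After my routine look through unassigned spectra to verify the product, I will send the map, marking positions without decisive fragments as ambiguous.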